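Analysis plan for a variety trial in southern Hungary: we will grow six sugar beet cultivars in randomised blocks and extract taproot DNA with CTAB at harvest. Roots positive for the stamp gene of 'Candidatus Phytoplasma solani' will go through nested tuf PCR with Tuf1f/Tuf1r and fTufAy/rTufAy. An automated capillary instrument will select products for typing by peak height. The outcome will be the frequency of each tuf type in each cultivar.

Nearly half of infected Pannonian sugar beet taproots yield little or no product in this nested assay, so selection by peak height would discard many true infections. A low or missing peak will therefore trigger reamplification of the extract with fusAF1/tufBR1, followed by fusAF2/tufBR1, which recovers roughly nine failures in ten. Products from both routes will be cut separately with HpaII and TaiI and compared with tuf-a, tuf-b and tuf-d references on 8% polyacrylamide. We will calculate cultivar frequencies only after the recovered roots have been added.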